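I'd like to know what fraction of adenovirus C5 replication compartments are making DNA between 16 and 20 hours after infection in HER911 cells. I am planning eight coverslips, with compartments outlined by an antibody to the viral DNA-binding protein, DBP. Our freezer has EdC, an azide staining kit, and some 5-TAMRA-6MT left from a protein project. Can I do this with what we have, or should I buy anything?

Actively replicating adenoviral DNA stays effectively unlabeled by EdC in HER911 and HEK293 cells, even though the same analog works in A549. Your kit would therefore make active compartments score as negative.

You need two purchases: 5-vinyl-2′-deoxyuridine (VdU) and the intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT). Your leftover 5-TAMRA-6MT is also a tetrazine, but it will not reveal VdU in this DNA, and neither will XFD488-6MT.

Give six of the infected coverslips 50 µM VdU throughout your 16-to-20-hour window, and leave two without analog. Fix all eight when the window closes, permeabilize them, and carry out the DBP antibody staining. Next, make up 50 µM AO-6MT in PBS just before use and leave it on the cells for 4 hours at 37°C. Rinse, then acquire images at a constant exposure.

Draw your outlines from the DBP channel and use the two analog-free coverslips to set the threshold for a positive compartment. Report the fraction of compartments whose AO-6MT signal exceeds it.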